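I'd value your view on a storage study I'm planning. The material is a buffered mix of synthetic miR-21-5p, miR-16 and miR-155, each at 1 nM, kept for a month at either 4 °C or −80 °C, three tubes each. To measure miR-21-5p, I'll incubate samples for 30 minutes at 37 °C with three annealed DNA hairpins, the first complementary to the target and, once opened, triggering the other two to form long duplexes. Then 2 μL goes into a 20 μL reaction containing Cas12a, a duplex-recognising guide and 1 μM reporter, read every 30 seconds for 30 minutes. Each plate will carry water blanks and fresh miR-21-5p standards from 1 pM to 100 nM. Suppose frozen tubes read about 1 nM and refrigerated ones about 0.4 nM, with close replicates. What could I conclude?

Let's follow the signal. The target opens the first hairpin, the hairpins assemble into duplexes, and those activate Cas12a. Could hairpin leakage or reporter exhaustion distort the comparison? Leakage appears in the blanks and standards too, and exhaustion would flatten the curve and tend to hide a difference. As long as we use initial slopes and the standards clearly separate 0.4 from 1 nM, neither explains the drop. Both values sit well inside the calibration range.

Next we consider the other miRNAs, which the standards lack. Their sequences are unrelated to miR-21-5p, and they started equal in both arms. The frozen mix also reads at its nominal concentration, so substantial cross-reaction or buffer interference is unlikely.

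Then we ask what a lost signal means. We are measuring RNA that is in solution and able to open the hairpin. Slightly shortened molecules may still count, while intact ones stuck to the tube will not. At 1 nM, 100 µL holds only about 0.7 ng of miR-21-5p, so adsorption could plausibly account for much of the loss, as could trace RNase. Spontaneous hydrolysis should be slow at 4 °C in a neutral buffer without divalent metals. This leaves the mechanism open, but the loss is real either way.

We can conclude that a month at 4 °C left about 60% less detectable miR-21-5p than storage at −80 °C, which preserved essentially all of it in this buffer and these tubes. We should store aliquots frozen, describe the result as reduced recovery without assuming degradation, and make no claim about miR-16 or miR-155, which we didn't measure.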